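Why would a working protein seem to do nothing? I have been reading about a protease used to remove tagged proteins from yeast mitochondria. In adenine-requiring cells it is made continuously, yet its targets disappear only once adenine becomes scarce. The reason remains unknown.

A hormone that inhibits calcium-activated channels in muscle is better understood. Resting channels offer almost no activity to reduce, and the hormone's own calcium signal masks its effect, so calcium must be raised first. The cases share a pattern, in which an ability stays hidden until a particular stress or signal is present.

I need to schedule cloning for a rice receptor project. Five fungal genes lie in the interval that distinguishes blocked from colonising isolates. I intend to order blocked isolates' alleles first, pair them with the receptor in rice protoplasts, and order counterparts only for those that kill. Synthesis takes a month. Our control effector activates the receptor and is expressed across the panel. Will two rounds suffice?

Round one leaves the receptor resting, like those channels, so it might give me nothing to order in round two. The yeast case only warns me that conditions matter, whereas the channel case tells me to supply the activating signal. Otherwise I could drop a gene that blocks the response without ever having bought its active version.

This interval may encode a suppressor, since mapping cannot see a trigger that never varies. That is unproven for my fungus, so I will order both allele sets now. The first screen will test each with receptor alone and with receptor plus a fixed amount of control effector, beside neutral-DNA and receptor-free controls. I will advance genes showing either death specific to the blocked allele or rescue specific to the colonising allele.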